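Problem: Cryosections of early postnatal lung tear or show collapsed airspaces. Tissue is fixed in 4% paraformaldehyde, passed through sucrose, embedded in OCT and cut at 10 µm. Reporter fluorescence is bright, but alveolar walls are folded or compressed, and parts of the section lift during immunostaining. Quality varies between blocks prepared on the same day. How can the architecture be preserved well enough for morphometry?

The likeliest cause is that the lungs are not being held open during fixation and freezing. Uninflated lung collapses, and airspaces without embedding medium crumple under the blade. Cannulate the trachea with a fine catheter, about 24 gauge or smaller for the youngest pups, open the chest and instill 4% paraformaldehyde at a constant 20 to 25 cm of water. Tie off under pressure, discard lungs that leak, and fix for four hours to overnight at 4°C. Keep pressure and timing identical between animals, and measure lung volume by displacement before cutting into lobes.

Incomplete infiltration is next, and would also explain the variation between blocks. Use 15% and then 30% sucrose, overnight each, followed by several hours to overnight in equal parts OCT and 30% sucrose. Trapped air keeps lung floating, so sinking is an unreliable endpoint, and brief, gentle vacuum helps. Blot off excess liquid, equilibrate in OCT and freeze in isopentane chilled with dry ice.

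For cutting, equilibrate blocks for 30 minutes at about minus 20°C and use a fresh blade and anti-roll plate. Go colder if sections compress and warmer if they shatter. To stop lifting, collect on charged slides, dry for at least an hour, wash gently and avoid heat retrieval.

The quickest diagnosis is to inspect a freshly cut section and the block face. Airspaces already collapsed in the block implicate inflation, empty holes or crumbling suggest poor infiltration, and compression in one direction points to cutting. Damage appearing only after staining is an adhesion problem. Existing blocks may yield better sections at 15 to 20 µm or with tape transfer, but collapsed lungs cannot give valid measurements.

If cryosections remain inconsistent, embed one inflated lobe in resin or paraffin for morphometry, allowing for paraffin shrinkage, and freeze another for fluorescence. Agarose inflation with vibratome sectioning is a good alternative when you need reporter and three-dimensional architecture together.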